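See a patch of viral Gag protein in a chick embryo, and you may hastily conclude that your gene-delivery virus got there. But chickens inherit viral sequences that can make Gag too, even in certified pathogen-free flocks. The patch may belong to the bird and have nothing to do with your injection.

Biochemists meet something similar. They make a protein in E. coli, add a kinase, and measure how much of the protein carries phosphate. Yet some can be phosphorylated beforehand, probably by the bacterium, so the final figure flatters the kinase.

In each case, we treat the standard host as a blank when it is supplying part of the signal. Keep that in mind for this problem.

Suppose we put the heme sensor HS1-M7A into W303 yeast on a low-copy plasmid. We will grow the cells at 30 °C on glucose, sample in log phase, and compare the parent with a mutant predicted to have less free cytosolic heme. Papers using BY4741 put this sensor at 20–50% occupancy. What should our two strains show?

Ask who supplied that 20–50%. BY4741 is our chicken and our E. coli, and the figure includes its contribution. It descends from S288C, in which a transposon partly disables the regulator Hap1. The comparison can't tell you which way that pushes free heme, but it is known to raise it. W303 has functional Hap1, so M7A will usually be nearly empty in the parent, and the mutant can hardly go lower. You might declare both strains heme-starved and the mutation harmless.

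Here the extra signal was in the published reference, so there is nothing to subtract from your own readings. W303 isn't deficient. Restoring Hap1 in BY4741 actually raises total heme while lowering free heme. What you need is the tighter-binding HS1, roughly 70% occupied in W303 on the limited evidence available. Calibrate both sensors in each strain, using heme-depleted cells for empty and permeabilized, hemin-saturated cells for full. Read the parent once with both, since M7A sometimes runs higher. If HS1 has the clearer room to fall, use it for the mutant.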